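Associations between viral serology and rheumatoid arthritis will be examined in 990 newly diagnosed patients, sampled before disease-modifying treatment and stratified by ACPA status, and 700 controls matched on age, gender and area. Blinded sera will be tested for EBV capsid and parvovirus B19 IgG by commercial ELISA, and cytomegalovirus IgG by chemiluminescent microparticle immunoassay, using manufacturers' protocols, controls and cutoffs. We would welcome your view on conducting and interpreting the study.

Let's follow an antiviral IgG molecule from patient to readout. It starts in blood drawn before disease-modifying treatment, so those drugs cannot have lowered it. It stays in the serum during clotting and survives frozen storage well, provided we handle cases and controls alike.

Next we dilute it and offer it immobilised antigen. Could rheumatoid factor divert it, particularly in ACPA-positive sera? Rheumatoid factor binds Fc, leaving the antigen-binding arms free, and binds monomeric IgG weakly. Antiviral antibody is also a small part of a large IgG pool, so little should be sequestered and washed away.

Then we add anti-human IgG conjugate. Rheumatoid factor could attach to the captured antibody and mask some sites, but to turn a clear positive negative it would usually have to remove most of the signal. That is unlikely in diluted serum with excess conjugate. Its familiar effect is false positivity in IgM assays, which we are not running. We can check any small difference in levels by diluting a few high-rheumatoid-factor sera, avoiding absorbents that remove IgG.

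Finally, signal becomes a positive or negative call, and here we lose information. Roughly 95% or more of adults carry EBV, leaving few seronegatives to compare, so levels within the assay's range are worth analysing too. Cytomegalovirus and B19 offer more contrast.

We can proceed as planned, mixing cases and controls across runs and estimating odds ratios by ACPA status, adjusted for the matching factors, smoking and socioeconomic background. Differences can reasonably be read as real differences in antiviral antibody, although sampling at diagnosis cannot establish that they preceded or caused the arthritis.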